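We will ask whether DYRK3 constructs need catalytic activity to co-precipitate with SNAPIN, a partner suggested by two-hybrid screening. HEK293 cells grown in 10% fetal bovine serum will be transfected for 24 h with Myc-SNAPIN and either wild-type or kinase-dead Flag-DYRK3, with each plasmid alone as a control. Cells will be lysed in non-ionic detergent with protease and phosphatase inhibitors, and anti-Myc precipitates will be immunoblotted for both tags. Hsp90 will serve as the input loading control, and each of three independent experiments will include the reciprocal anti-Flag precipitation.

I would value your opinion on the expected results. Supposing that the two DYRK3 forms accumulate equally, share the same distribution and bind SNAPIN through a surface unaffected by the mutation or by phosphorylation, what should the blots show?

Let's follow a DYRK3 molecule. Over 24 hours it accumulates, folds and meets SNAPIN. On our assumptions, losing catalytic activity changes neither its abundance, its location nor its binding surface, so both forms reach harvest equally likely to be bound. At lysis it is diluted, and during the washes it may let go, but both forms should do so at the same rate.

We might worry that it meets far more SNAPIN than it naturally would, driving an association that the endogenous proteins never form. That is plausible and limits any physiological claim. To distort our comparison, though, overexpression would have to favor one form or hide an affinity difference through saturation. With equal abundance and an unchanged interface, neither applies.

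So, provided the complex survives washing, we expect anti-Myc precipitates to contain similar amounts of wild-type and kinase-dead Flag-DYRK3, at roughly 70 kDa, relative to recovered Myc-SNAPIN, at roughly 15 to 20 kDa. Reciprocal anti-Flag precipitates should contain similar amounts of SNAPIN. Single-plasmid controls should show only the directly captured protein, with little or no recovery by the opposite antibody, and inputs should show matched DYRK3 and even Hsp90. We would conclude that these constructs co-precipitate without needing DYRK3 catalytic activity.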